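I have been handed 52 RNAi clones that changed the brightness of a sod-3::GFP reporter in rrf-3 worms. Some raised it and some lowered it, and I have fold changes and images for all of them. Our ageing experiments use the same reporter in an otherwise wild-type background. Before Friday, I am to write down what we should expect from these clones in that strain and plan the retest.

My first thought is to scale every effect down, since knockdown will be weaker and we picked the extremes. But then only effects near zero could change sign. The rrf-3 mutation also lets RNAi reach resistant tissues such as neurons, where a gene might act oppositely, and severe depletion needn't resemble partial depletion. So my forecast is many weaker hits plus a few reversals, possibly large. The evidence is thin and concerns another readout, so I won't promise a number.

I'll run both strains together, stage-matched, with two-sided tests. For each I need log2(knockdown/its own empty vector). Confidence intervals on opposite sides of zero will mark a reversal, which I'll repeat independently and inspect for stunted or damaged worms.

Then I need the cause. I'll dilute the clone with empty-vector bacteria and feed it to rrf-3 animals. If they now respond in the wild-type direction, depth is the likely explanation. If not, I'll compare gut-restricted and neuronal knockdown. None of these genes gets called a sod-3 repressor or activator until I've checked a mutant.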